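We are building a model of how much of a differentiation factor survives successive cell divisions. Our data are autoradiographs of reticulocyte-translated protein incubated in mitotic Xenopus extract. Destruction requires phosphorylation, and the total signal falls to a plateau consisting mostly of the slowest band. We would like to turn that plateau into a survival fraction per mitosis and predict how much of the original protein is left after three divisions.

Suppose a molecule must cross n partly phosphorylated, degradable states before hyperphosphorylation protects it. If it survives each with probability p, the plateau is pⁿ. A molecule already carried past m of those states by lysate kinases survives with the larger probability pⁿ⁻ᵐ. The plateau therefore depends on the starting state, and cubing it for three divisions compounds any error. A twofold overestimate becomes eightfold.

To measure from an unphosphorylated start, split the translation. Incubate one portion with alkaline phosphatase on agarose for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Soluble enzyme would carry over into the extract. Pass treated and untreated portions through desalting spin columns, removing the beads, and add 2 µL of each to 18 µL of the same extract at 25°C.

Calculate survival as all bands at the plateau divided by all bands at time zero. If treatment lowers it, cube the treated value, assuming phosphorylation resets between divisions. This bias is documented for just one factor, and protection in cells is unestablished, so the prediction remains provisional.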